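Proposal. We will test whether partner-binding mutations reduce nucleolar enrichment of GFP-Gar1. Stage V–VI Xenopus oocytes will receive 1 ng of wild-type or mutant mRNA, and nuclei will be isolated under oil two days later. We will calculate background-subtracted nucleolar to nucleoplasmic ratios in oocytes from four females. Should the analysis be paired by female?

Review. Any analysis here depends on fresh protein being able to enter a preformed compartment. If resident copies hardly ever make way, the wild type shows no enrichment and there is no loss to measure. That is probably what happens to Dkc1 and Nop10 in oocytes, and Dkc1 should be studied in embryos instead.

This proposal concerns Gar1, however, which does concentrate in the dense fibrillar component of oocyte nucleoli. It provides the baseline that the comparison needs, so oocytes are appropriate. Yes, pair the analysis. Divide each female's oocytes among the constructs, average the ratios within each oocyte and then each female, and compare mutant with wild type across the four animals.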